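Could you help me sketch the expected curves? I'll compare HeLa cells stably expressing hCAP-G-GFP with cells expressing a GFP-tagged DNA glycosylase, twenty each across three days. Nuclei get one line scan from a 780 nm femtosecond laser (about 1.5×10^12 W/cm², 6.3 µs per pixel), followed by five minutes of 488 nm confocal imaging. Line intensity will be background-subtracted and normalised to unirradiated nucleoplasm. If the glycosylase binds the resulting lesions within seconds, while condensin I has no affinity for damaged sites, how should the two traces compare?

The measurement responds to fluorescent GFP in the irradiated line relative to that elsewhere in the nucleus. Binding to lesions raises the ratio, bleaching by the line scan lowers it, and general fading during imaging largely cancels on normalisation. A protein with no affinity for damage should therefore stay near one.

One possible source of a false rise is the GFP tag itself collecting at the line. To matter, it would have to be retained strongly enough to build a visible excess over the mobile pool. GFP has no appreciable affinity for DNA lesions or repair factors, and a single scan with microsecond dwell times is unlikely to crosslink much of it in place. Any trapped GFP would also be prone to bleaching. Gross optical damage can create autofluorescence, but that usually accompanies visible scarring, and nothing given suggests it here. The shared tag should not make the traces converge.

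Bleaching could also briefly hide recruitment, since 780 nm pulses can excite GFP by multiphoton absorption. Mobile protein refills such a narrow line within seconds to tens of seconds, however, so this would affect only the start of a five-minute trace. Condensin I is largely cytoplasmic in interphase, which makes its nuclear signal dimmer and its ratio noisier, but does not generate a sustained rise after background subtraction.

Both curves should thus begin at about one. The glycosylase trace should climb within seconds, probably peak within roughly the first minute or two, and then plateau or decline as lesions are processed, with its height depending on expression and lesion density. The hCAP-G-GFP trace should remain essentially flat at one, perhaps with a small initial dip that recovers. The expected picture is a clear glycosylase stripe and no condensin stripe.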